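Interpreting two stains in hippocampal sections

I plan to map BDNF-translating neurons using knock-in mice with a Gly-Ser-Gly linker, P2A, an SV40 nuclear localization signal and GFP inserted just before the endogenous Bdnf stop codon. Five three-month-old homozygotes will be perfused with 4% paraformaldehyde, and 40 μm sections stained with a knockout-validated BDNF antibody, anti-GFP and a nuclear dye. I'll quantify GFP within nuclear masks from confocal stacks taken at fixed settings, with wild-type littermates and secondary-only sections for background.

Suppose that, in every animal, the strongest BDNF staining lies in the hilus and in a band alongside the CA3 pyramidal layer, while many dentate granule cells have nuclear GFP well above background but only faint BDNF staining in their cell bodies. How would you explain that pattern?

It helps to follow the two proteins from the ribosome. Translation of your knock-in message produces BDNF, which enters the endoplasmic reticulum, and then, after skipping at P2A, a separate GFP that stays on the cytosolic side and is imported into the nucleus. BDNF continues through the Golgi into dense-core vesicles that travel down the axon. Granule cell axons, the mossy fibres, run through the hilus and along CA3 in the stratum lucidum, exactly where your staining is strongest.

Could incomplete skipping distort this? Any unskipped fusion would carry GFP into the secretory pathway, where its localization signal cannot reach the nuclear import machinery. That would reduce nuclear GFP rather than create it. P2A with a Gly-Ser-Gly linker is usually efficient, and your clear nuclear signal alongside the normal anatomical distribution of BDNF argues against substantial failure. Your wild-type sections should show the same BDNF pattern.

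Secreted BDNF could also be taken up by neighbouring cells, and hilar and CA3 neurons can make some themselves. Those sources would have to dominate to change the interpretation, and a band following the mossy fibres fits presynaptic storage much better.

The likeliest explanation is therefore that granule cells translate BDNF and transport it anterogradely to their mossy fibre terminals, leaving little in their cell bodies, while GFP remains behind to mark the producing cells. The stains show sites of synthesis and storage, respectively. Because GFP is fairly stable, its intensity reflects translation accumulated over its lifetime rather than current BDNF content.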